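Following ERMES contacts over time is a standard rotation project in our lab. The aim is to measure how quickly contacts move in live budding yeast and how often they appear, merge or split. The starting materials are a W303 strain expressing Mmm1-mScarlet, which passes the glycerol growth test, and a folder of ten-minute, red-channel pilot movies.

1. Switch to Mdm12 or Mdm34, tagged C-terminally at its own locus. Tagged Mmm1 produces spots without mitochondria or detectable partners in around a quarter of cells, and glycerol growth does not exclude this. Even a bright, lasting track could be misidentified.
2. Record a matrix marker too, covering each cell in 0.2–0.3 µm steps, so that every spot can be located relative to mitochondria.
3. Require overlap or adjacency in individual slices throughout each track, because contacts ride on the mitochondrial surface, moving roughly 0.4 µm per minute.
4. If Mmm1 is unavoidable, apply that rule, ideally with a second subunit. Log the proportions of rejected spots and affected cells, since these are not established for every strain. Label the pilot movies "Mmm1 foci".
5. Accept appearances only after one minute of persistence. Confirm mergers and splits within one plane, with one minute in each state, to reject passing overlaps.
6. Report lifetimes as lower bounds when foci outlast the movie, because their ends were not observed.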